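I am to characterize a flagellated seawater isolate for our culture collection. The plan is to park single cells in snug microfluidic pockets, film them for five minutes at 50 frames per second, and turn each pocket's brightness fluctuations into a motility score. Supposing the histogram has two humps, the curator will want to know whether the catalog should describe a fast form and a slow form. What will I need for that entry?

Above all, I need to see each low-scoring cell's motion against time. I will cut off its arrival and departure, run a 5-second window over the brightness record, and divide each window's standard deviation by that of a vacant pocket. Then I will see whether the curve ever rises to where the high scorers sit.

My reason is that one number per movie cannot separate a feeble cell from an able one having a quiet few minutes. E. coli and Salmonella in SU8 traps are known to switch, with about a threefold change in signal. That does not establish it for a marine isolate, but it is good reason to look. More cultures alone would just repeat any mistake.

I also want dead cells and cells with stopped motors at the same flow, although I won't use them to throw out low scorers, which they may overlap.

My entry will list the observation time, the proportion of time spent quiet and, separately, the proportion of cells that never pick up. I will propose a slow form only for cells that stay down in longer movies.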